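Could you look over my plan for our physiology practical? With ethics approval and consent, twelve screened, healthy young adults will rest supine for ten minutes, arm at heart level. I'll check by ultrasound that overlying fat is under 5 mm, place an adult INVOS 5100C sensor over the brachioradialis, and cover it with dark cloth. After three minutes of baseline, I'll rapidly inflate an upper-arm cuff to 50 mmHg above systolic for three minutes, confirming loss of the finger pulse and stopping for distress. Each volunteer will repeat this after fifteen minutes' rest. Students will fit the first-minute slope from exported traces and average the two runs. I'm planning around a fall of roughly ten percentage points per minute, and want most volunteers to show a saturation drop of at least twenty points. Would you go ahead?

The main question is whether a monitor designed chiefly for cerebral oximetry will follow forearm muscle desaturation well enough for teaching. The adult INVOS sensor compares signals at two detector distances to reduce the superficial contribution. Thick fat could blunt the response, but with less than 5 mm over the brachioradialis, much of the sampled tissue should be muscle. The dark cloth addresses stray light where the sensor curves around the arm.

Incomplete occlusion would let blood enter while preventing its escape, distorting the slope. Rapid inflation to 50 mmHg above systolic, with confirmed loss of the finger pulse, makes that unlikely. Carryover is also a small risk, since reactive hyperaemia after three minutes of ischaemia normally settles well within fifteen minutes. This duration is ordinarily well tolerated by screened adults, and there is a stopping rule.

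The instrument's limits deserve a closer look. It reads no lower than 15%, so a fast responder could produce an artificially flat trace late in the occlusion. However, from a rough baseline of 65 to 75%, the expected fall would end near 35 to 45%. Even at twice that rate, the first minute would stay clear of the floor, and anyone reaching it would already have dropped more than twenty points. Updates every five to six seconds give roughly ten to twelve readings for the fit. That would be sparse for the rapid recovery, but it is adequate for a steady decline.

Finally, ten points per minute is a plausible rough figure for resting muscle, although the value depends on the device and the person. A twenty-point drop requires an average of only about seven points per minute, leaving room for a short initial lag or some later slowing.

Go ahead as planned. The risk of unusable slopes appears low, and it is likely that most volunteers will exceed a twenty-point drop, though the exact rate of fall is less certain.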